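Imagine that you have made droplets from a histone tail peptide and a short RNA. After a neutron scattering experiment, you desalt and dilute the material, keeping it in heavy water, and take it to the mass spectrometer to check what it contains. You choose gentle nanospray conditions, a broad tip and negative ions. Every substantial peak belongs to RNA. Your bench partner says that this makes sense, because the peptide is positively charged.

That explanation sounds reasonable, but basic peptides can produce strong negative ions from ordinary water. Heavy water itself can take that signal away. Sodium adduction seems to scatter it across so many peaks that it sinks into the noise, while RNA is hardly touched.

How would you find out? Above all, run the same mixture in H₂O, at the same concentration and tip width. Collect both polarities from each tip, leave the tuning alone, and repeat. For each component, take its tallest peak and calculate signal-to-noise in light water over signal-to-noise in heavy water. Isotope broadening can cost you a modest factor in either polarity. A far greater negative-mode loss, accompanied by more sodium peaks, points to suppression. We know this behavior for only a few analytes, so let your own control decide.

To win some signal back, narrow the opening to about one micrometer, add ammonium acetate, or apply in-source activation, remembering that activation may separate binding partners. Finally, get proportions from quantitative NMR, because in ordinary water the peptide can hide the RNA.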